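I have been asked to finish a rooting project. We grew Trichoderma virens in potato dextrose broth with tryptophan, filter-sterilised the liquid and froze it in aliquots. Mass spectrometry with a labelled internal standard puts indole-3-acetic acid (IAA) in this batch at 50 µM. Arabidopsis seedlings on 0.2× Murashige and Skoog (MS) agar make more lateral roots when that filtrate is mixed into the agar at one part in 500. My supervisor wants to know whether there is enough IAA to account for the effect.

The seedlings received the very filtrate that was measured, and there is no living fungus on their plates. I would distrust a broth figure if the fungus had to make its IAA on the plant agar, because even known producers can yield none detectable in dilute MS with tryptophan. That would call for parallel cultures in both media. Here the IAA arrives ready made, so the broth figure is the relevant one. Mass spectrometry has also settled its identity, which a stained spot would have left in doubt. An ordinary matched-dose experiment will do.

1. I calculate the dose. Dividing 50 µM by 500 gives 100 nM, a plausible concentration for changing root growth.

2. I prepare plates with filtrate from the same batch, and control plates with uninoculated tryptophan broth at the same dilution.

3. I add pure IAA at 25, 50, 100, 200 and 400 nM to further plates containing that control broth. Solvent and pH stay equal throughout. Everything goes into cooled agar, and I store the plates in darkness to limit IAA loss.

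4. I assign seedlings of the same age at random to several plates per treatment, and shuffle the plates' positions in the cabinet.

5. After the same interval as before, I count lateral roots and measure primary roots on coded images. I calculate density too, since auxin can shorten the primary root.

6. I repeat the experiment independently and compare filtrate with the 100 nM treatment, using plates as replicates and giving a confidence interval for the difference.

If the two agree closely and both exceed the control, I will report that the measured IAA is sufficient to account for this filtrate's effect. If the filtrate does clearly more, something else in it probably contributes.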